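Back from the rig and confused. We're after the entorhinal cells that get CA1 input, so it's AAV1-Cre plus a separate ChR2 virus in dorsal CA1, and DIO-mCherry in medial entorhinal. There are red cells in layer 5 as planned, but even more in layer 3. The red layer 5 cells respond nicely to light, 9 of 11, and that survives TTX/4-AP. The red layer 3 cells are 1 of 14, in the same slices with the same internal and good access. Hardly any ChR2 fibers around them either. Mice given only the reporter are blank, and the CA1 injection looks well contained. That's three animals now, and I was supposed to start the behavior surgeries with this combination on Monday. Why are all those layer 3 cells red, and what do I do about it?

The layer 3 cells are almost certainly labeled retrogradely. Medial entorhinal layer 3 projects to CA1 through the temporoammonic pathway, and those terminals take up AAV1-Cre at your injection site. Your recordings agree: layer 5 gets monosynaptic input, while layer 3 has few fibers and barely responds. The blank controls exclude reporter leak.

Don't start Monday's cohort with this combination, because you'd be manipulating a major input to CA1 along with its targets. Lowering the Cre titer is unlikely to help, since you'd probably lose the transsynaptic label first.

For a quick check, look in your existing hippocampal sections for mCherry axons in stratum lacunosum-moleculare. CTB in CA1 would show within about a week whether the red cells project there, but you already have enough to change plans.

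I'd use Monday for a pilot of three or four mice. Mix AAVretro-Flp with the AAV1-Cre in CA1, keeping the final Cre titer near 1e13 vg/mL, and put 50 to 100 nL of a Cre-on/Flp-off construct into deep entorhinal cortex. That switches off expression in cells projecting to CA1, including any in layer 5. At four weeks, count cells by layer and repeat the patching. Subtraction is rarely complete, so decide beforehand how much layer 3 label you can accept. If the viruses need ordering, pilot small, deep injections of your current reporter meanwhile, though I wouldn't trust placement alone to spare layer 3.

If too much remains, switch to a deep-layer driver line or enhancer virus validated in medial entorhinal cortex, and confirm CA1 input by patching. Check first whether your responders are in 5a or 5b, using Ctip2 to mark 5b, since that determines the driver. If the behavioral question is really about the pathway, the quickest alternative is an opsin in CA1 with fibers over its entorhinal terminals, and that cohort could start as soon as you have the virus.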